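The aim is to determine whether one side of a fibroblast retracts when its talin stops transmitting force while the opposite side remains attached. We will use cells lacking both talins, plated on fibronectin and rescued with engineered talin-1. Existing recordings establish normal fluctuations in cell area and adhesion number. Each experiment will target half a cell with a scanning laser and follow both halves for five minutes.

Talin-1 will be divided after residue 447 into head–mCherry–AsLOV2(V416L) and Zdk2–YPet–rod. The noncovalent pair sustains talin-scale tension for minutes in the dark yet opens under dim blue light. V416L is specified because faster-rebinding variants can restore the link between pulses. PhoCl and PhoCl2c are excluded because load does not assure rapid release, and intense 405 nm exposure can itself cause retraction.

Data collection will begin once the chains are shown to rescue spreading jointly but not singly. We will record at 514 and 561 nm, with 488 nm disabled. The target half will receive repeated 458 nm pulses, beginning at roughly 3 mW/cm² and four scan iterations. Weak responses will prompt shorter intervals, within exposures that leave controls unaffected.

For each half, we will divide area by its prestimulation value. The main comparison is against equally illuminated cells carrying light-insensitive AsLOV2 (C450A, L514K, G528A, L531E and N538E). Retraction, expected within tens of seconds, will be attributed to disconnection only if the rod travels inward, the head remains and unlit adhesions persist.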